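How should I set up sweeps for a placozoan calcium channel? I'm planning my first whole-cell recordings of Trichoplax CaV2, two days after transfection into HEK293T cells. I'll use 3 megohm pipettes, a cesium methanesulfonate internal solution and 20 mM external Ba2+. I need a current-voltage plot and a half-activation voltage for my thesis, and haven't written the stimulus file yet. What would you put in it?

Best answer: Whatever file you write, you'll be building one graph by questioning the same cell over and over. That works only if each answer is independent of the earlier ones. Otherwise a point's height reflects its place in the queue as well as the quantity on your x-axis.

Your combination of channel and ion fails that requirement. Each pulse leaves the next Ba2+ current smaller, so the customary low-to-high series shortchanges the positive voltages and probably gives too negative a half-activation value. It looks like rundown or accumulated inactivation, and you could waste weeks discarding good cells or lengthening the pauses. It continues even with a full minute at -100 mV.

The fix is empirical, as the mechanism is unknown: a 50 ms prepulse to -200 mV, right before every test step, stops the decay. Give your file four segments, namely a brief baseline at -100 mV, the prepulse, the test voltage, and a return to -100 mV. Cover -50 to +80 mV, trying 200 ms tests and 30 s between sweeps, and keep an eye on the seal.

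Before collecting thesis data, repeat a +10 mV step with and without the prepulse and plot peak amplitude against pulse number. The series with the prepulse should be flat, and curves recorded that way should give half-activation near -10 mV.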